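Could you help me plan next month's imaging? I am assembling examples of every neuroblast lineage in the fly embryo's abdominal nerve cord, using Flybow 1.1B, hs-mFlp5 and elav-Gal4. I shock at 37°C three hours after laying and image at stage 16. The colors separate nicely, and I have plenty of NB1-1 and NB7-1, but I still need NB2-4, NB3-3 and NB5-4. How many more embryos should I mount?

Change the shock time before mounting more. Recombination appears to occur after a neuroblast delaminates from the neuroectoderm, so an early shock undersamples late arrivals like your three. Prepare two separate cohorts from one-hour collections at 25°C. Shock one at stages 5–8 (about 2.5–3.5 hours) and the other at stage 11 (about 6–7 hours). This timing is inferred, so check it by tallying lineages per cohort. Take early lineages from the first cohort, and expect even those to lack first-born cells, because switching often follows the first division.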